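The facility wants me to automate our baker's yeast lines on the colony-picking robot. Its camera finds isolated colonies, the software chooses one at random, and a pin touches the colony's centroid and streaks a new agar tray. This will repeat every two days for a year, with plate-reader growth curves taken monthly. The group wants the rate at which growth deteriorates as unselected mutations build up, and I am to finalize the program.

A result from the default program could credit mutation with slowing that the robot itself selected. The software randomizes the colony, yet the pin always lands in its center, where starvation is thought to reward survival over speed. Repeating that can yield slow, stress-tolerant lines. Offsetting the pin to the margin would just favor fast growers.

The program therefore needs a mixing station. It should choose the isolated colony nearest a preset coordinate and collect all of it at 48 hours, margin included, without touching its neighbors. If the head cannot do that, I will use a loop. The colony goes into 1 mL of sterile phosphate-buffered saline and is mixed until the microscope shows no clumps. The robot then promptly plates a dilution that I have checked gives isolated colonies.

Occasional viable counts will give cells per colony, N, and roughly log₂N generations per cycle for my time axis. Competition during colony growth remains. I do not know how large the positional bias is in yeast, but a parallel centroid-picked set would let me check.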